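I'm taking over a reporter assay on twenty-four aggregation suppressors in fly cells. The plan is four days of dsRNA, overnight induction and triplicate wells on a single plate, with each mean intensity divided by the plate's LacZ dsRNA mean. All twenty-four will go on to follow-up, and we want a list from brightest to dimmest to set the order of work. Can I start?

The only baseline is itself a treatment, which makes me pause, since an active baseline hides effects that resemble its own. Solvents such as DMSO with polyethylene glycol can ease infection in mice and so shrink a drug's apparent benefit. LacZ dsRNA may similarly lower my reporter, possibly by silencing an unintended fly gene. A ratio of one would then disguise a real loss of expression.

But that misleads only if I call a hit unchanged or apply a cutoff, and I'm doing neither. Every mean gets divided by the same positive number. If LacZ is low, all the ratios rise by one factor and no hit changes places.

I'll run the plate as planned, label the values as relative to LacZ, and hand over the ranking.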